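Profilometry is meant to establish the depth of a moulded microchannel. In a water-softening polymer composite, however, a freshly cast channel can look excellent and then lose half its depth or more during soaking and heat sealing.

Likewise, a death stain is meant to predict whether drug-treated Leishmania parasites will recover. Arrested cells can exclude it, yet mostly fail to regrow, and why lines differ is unknown. Both tests stop short of the demanding step.

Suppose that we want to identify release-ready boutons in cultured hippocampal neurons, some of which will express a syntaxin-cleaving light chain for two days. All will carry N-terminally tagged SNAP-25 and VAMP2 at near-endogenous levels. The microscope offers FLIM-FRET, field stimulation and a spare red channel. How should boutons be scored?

FRET corresponds to the unsealed channel or unstained parasite, and fusion to the test still ahead. Counting hotspots would probably overcount working boutons.

In cortical neurons, syntaxin cleavage nearly eliminates post-fusion cis complexes and shaft FRET, yet SNAP-25 and VAMP2 remain about 14.5% bound in boutons, probably as binary complexes promoted by the active zone. Hippocampal cells may well behave similarly. Score readiness by stimulated uptake and release of a red vesicle dye. To settle what FRET means here, confirm syntaxin loss by staining and compare silenced boutons with the untreated bouton-minus-shaft difference. If the pattern carries over, they should roughly match it while releasing nothing.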